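Look at a nearly empty pellet and you might decide that the beta form of the enzyme CaMKII cannot cluster. After all, the same 16,000 × g spin brings down alpha clusters. But beta clusters do pellet at 100,000 × g, probably needing more force because they are smaller or less dense.

A positive control, then, shows only that you can detect something as conspicuous as that control.

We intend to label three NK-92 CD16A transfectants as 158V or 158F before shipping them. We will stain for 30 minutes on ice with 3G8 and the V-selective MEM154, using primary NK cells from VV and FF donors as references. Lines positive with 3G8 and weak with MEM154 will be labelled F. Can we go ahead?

Ask whether the reference is as hard to detect as the sample. The VV donor is our alpha, and the transfectants, much dimmer for CD16, are our beta. Every control could pass while a V line leaves the building labelled F. Here, though, we have no validated counterpart of the faster spin.

The plan needs changing. NK-92 cells expressing V can stain weakly with MEM154 despite clear 3G8 binding, probably because they bear far less receptor than donor cells. Take the labels from verified construct sequences or, better, from each line's cDNA across residues 48 and 158, with parental and no-reverse-transcriptase controls. Anything shipped sooner should say "CD16A-positive by 3G8; residue 158 undetermined".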